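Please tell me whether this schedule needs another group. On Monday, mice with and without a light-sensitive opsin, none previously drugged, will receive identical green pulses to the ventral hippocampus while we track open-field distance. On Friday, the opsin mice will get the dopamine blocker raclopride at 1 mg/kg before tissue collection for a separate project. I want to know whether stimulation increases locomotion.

Your groups are sufficient. Drugged controls matter when you claim that a stimulation effect survives a drug, because mice on 1 mg/kg raclopride move more during green pulses to the ventral hippocampus even without an opsin. Your injection comes four days after the recordings, so it cannot influence them.

For each mouse, subtract baseline distance per minute from the light-on value. Compare the two groups' mean changes with a confidence interval, and read a reliably greater rise in opsin mice as a stimulation effect. Run Monday's experiment as planned.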